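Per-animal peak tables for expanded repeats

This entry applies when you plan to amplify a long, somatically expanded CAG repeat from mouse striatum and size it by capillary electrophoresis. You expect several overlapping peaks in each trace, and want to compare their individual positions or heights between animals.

1. Run six to eight independent PCRs from one extract at your normal input. Local peaks vary somewhat between reactions, even with 10,000 genomes, although the periodic pattern holds.
2. Size and fit each separately and identically. This captures the scatter whether it comes from template sampling, amplification or analysis.
3. If peaks recur with scatter well below your differences of interest, use single reactions with spot checks.
4. Otherwise, replication may help. Try at least three to five PCRs per animal, reporting each peak's means, standard deviations and detection count, or report only group measures.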